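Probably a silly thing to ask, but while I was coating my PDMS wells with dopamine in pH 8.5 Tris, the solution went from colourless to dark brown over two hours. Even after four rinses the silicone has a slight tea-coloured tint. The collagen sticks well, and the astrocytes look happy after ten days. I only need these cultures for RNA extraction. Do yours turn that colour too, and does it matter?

That colour is normal, and it shouldn't matter for your RNA work. Dopamine oxidises and polymerises at pH 8.5, turning the solution brown, and the tea tint is the polydopamine film that holds your collagen on. It isn't meant to rinse off. With good attachment and healthy astrocytes at ten days, I'd keep the protocol as it is.

Make the dopamine solution immediately before use and rinse until the washes are colourless and free of dark specks. Keep the coating time consistent, and use the same coating for every group you compare.

At harvest, lyse with your usual buffer, pipette up and down, and move the lysate promptly to a tube. If the collagen is a gel, lift it into the tube first. Avoid scraping the silicone hard, since polydopamine resembles melanin, which can inhibit reverse transcription and PCR if it carries over. A normal column purification should be enough.

If an eluate ever looks tinted or amplifies late, run the cDNA neat and diluted tenfold. A shift of about 3.3 cycles is what you want, while a much smaller one suggests inhibition and calls for an extra cleanup.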